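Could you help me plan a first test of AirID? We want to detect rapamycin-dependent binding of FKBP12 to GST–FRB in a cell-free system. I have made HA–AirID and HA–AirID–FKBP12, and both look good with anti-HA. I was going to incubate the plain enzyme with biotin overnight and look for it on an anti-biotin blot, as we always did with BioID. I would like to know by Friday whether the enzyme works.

Please change that first test so that the enzyme has another protein to label. Unfused AirID, unlike BioID or TurboID, is expected to leave no detectable biotin signal at its own size. You would get an empty lane whether it worked or not.

Start by noting the positions of both constructs on your anti-HA blot. Confirm GST–FRB with anti-GST, and use a gel that resolves it from the fusion.

Next, combine HA–AirID with biotin, ATP and an unbiotinylated AviTag protein, choosing one of 60 kDa or so to keep it clear of the enzyme. Set up a matching tube without enzyme. An anti-biotin band at the substrate's size, above that control, gives you Friday's answer on catalysis. Ordinary BirA can do this too, so you still need a proximity test.

For that, mix the FKBP12 fusion with GST–FRB and rapamycin for one hour at 26 °C. Then add 500 nM biotin and allow three hours. Judge the outcome at the size of GST–FRB. You may also see the fusion labelled, since AirID with a bait attached can acquire biotin.

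Run four controls beside it. Omit rapamycin from one, replace the fusion with free AirID in another, replace GST–FRB with GST in a third, and use a no-template reaction to reveal the extract's own biotinylated proteins. The free enzyme matters because it can label bystanders despite appearing unlabelled itself. Settle on a time that gives a clear partner band with the controls close to background.

If the acceptor is labelled and GST–FRB is not, check binding, fusion orientation and lysine accessibility. If both fail, replace the biotin and ATP, then question the enzyme.

The lack of self-labelling has not been widely examined, so keep your overnight tube if you are curious. Just do not base any decision on it.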